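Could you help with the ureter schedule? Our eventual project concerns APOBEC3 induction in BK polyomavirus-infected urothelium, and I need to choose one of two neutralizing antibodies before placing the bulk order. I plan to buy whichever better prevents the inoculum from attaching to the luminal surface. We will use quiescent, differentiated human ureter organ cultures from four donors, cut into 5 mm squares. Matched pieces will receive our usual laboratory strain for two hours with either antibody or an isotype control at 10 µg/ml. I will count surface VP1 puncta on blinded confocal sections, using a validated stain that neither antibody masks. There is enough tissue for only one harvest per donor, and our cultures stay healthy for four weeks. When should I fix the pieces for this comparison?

We are choosing on attachment, so the VP1 we count must come from the inoculum. Quiescent urothelium may take many days to support substantial BK replication, which matters for the later APOBEC3 work, but binding needs no replication. Waiting would let uptake remove surface particles and eventually add progeny VP1.

Is two hours long enough for virus to arrive? Assuming a diffusion coefficient of 10 µm²/s, particles travel about √(2 × 10 × 7,200) ≈ 380 µm. Even fourfold slower diffusion only halves that, so the surface samples a useful layer of inoculum. Whether it binds enough to count depends on dose and receptor access, and further culture after washing would add no input virus.

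Could two hours be too long? Some particles may already be internalized, but BK entry takes hours and binding continues throughout exposure, so we should retain a surface population. Cut edges might bind virus more readily than umbrella cells, but excluding a 1 mm rim still leaves a central square 5 − 2 = 3 mm across.

Our validated stain rules out masking, and matched pieces account for donor differences. An antibody that neutralizes after attachment could score poorly, but that is consistent with our stated buying criterion.

We should fix at the end of the two-hour exposure, immediately after washing off unbound inoculum identically in every group, and count only intact luminal surface away from the cut edges. We can be quite confident of that timing. We expect an attachment-blocking antibody to give fewer puncta than its matched isotype control, although four donors may not separate two similarly effective antibodies.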